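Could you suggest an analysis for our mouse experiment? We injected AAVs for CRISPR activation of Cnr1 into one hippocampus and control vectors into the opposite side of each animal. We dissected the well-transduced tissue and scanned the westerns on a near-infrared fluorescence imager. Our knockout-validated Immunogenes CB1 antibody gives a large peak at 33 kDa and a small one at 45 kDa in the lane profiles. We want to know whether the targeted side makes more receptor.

Make the 45 kDa peak your primary readout. It can rise two- to fivefold in culture, though expect nearer twofold in tissue, while the 33 kDa peak stays essentially flat. Using the large peak or the total area can therefore conceal activation. Knockout validation establishes only that a signal needs the gene.

Integrate each peak separately within its linear range, normalize to loading, and divide by the same peak from that animal's control side. Report both ratios. Experience varies among labs, so verify the pattern in additional mice.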